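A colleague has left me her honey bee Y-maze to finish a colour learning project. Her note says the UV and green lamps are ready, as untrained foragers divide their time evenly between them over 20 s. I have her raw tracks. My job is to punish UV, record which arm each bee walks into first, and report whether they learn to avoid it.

Her match covers total time, and I am scoring first entry. Time is roughly entries multiplied by stay, and UV tends to hold bees longer, so she probably dimmed it until only about a third entered it first. That would resemble avoidance before any training. I will check her tracks for first entries and plot arm occupancy each second, looking for an early green lead that reverses. Then I will fit the UV-first fraction against log intensity ratio across several settings, take the 0.5 point, and confirm it with fresh bees.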